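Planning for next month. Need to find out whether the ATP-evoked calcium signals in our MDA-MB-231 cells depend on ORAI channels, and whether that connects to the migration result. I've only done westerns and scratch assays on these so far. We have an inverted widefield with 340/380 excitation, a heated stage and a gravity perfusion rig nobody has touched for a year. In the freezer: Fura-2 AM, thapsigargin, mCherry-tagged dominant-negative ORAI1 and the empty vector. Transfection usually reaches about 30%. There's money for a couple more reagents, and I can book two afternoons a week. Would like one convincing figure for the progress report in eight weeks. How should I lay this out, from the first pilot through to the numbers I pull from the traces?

Build the figure around dominant-negative ORAI1 for single-cell calcium and an inhibitor for migration. Your 30% transfection provides neighbouring controls for imaging but is too low for scratch assays. I'd buy GSK-7975A and, as an independent migration test, ORAI1 siRNA.

Spend weeks one and two on pilots. Replace the perfusion tubing, set 1 to 2 mL/min and check exchange with dye. Load 2 µM Fura-2 AM for 30 minutes at room temperature in HEPES saline, wash and rest for 20 minutes. Collect ratios every two seconds at a consistent temperature, test 1 to 100 µM ATP on separate coverslips, and choose a submaximal dose. Include a buffer-only switch, because flow can release ATP.

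In weeks three to five, run three independent transfections, imaging at 24 to 48 hours. Photograph mCherry, then record two minutes of baseline and 15 minutes of ATP. Compare vector, dominant-negative, inhibitor (10 µM, 20 minutes' pretreatment, with a DMSO control) and calcium-free buffer. Use each week's second afternoon to check that entry is reduced, with 1 µM thapsigargin for ten minutes without calcium, followed by 2 mM calcium. Give thapsigargin its own line and clean the chamber afterwards, as it sticks.

Run scratches in weeks four to six, with and without ATP, comparing inhibitor with vehicle and siRNA with scrambled. Low serum and a 12 to 16 hour endpoint limit proliferation. Check viability, and confirm knockdown by add-back. Losing the ATP-induced change supports a link, whereas equal slowing with and without ATP suggests a general role in motility. Keep the last fortnight for repeats and analysis.

From background-subtracted ratios, extract the percentage responding, initial peak, area above baseline from two to ten minutes, and add-back slope. Aim for 30 cells per condition per transfection, using transfections as your n. ORAI dependence should reduce the sustained signal while largely sparing the peak. If dominant-negative cells keep oscillating despite a flat add-back, a trickle of entry may remain, so check whether 5 µM gadolinium (in phosphate-free, bicarbonate-free saline) stops the spikes before calling them ORAI-independent. Four panels will cover it: ATP traces, sustained response, add-back and wound closure.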